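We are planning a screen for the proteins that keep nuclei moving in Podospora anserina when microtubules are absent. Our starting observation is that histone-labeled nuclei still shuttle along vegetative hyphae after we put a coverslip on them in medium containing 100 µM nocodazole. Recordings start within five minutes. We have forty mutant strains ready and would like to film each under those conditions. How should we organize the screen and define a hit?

Movies like these can arise when a drug removes some microtubules but leaves bundles that still carry cargo. In freshly mounted Podospora, bundles can persist at 175 µM, well above yeast doses, and near-complete loss requires roughly 350 µM. Screening at 100 µM could simply rediscover ordinary microtubule transport.

Establish the treatment first. Dissolve nocodazole in DMSO at 10 mg/mL, warming gently if necessary, so that 10.5 µL per mL of final medium gives 350 µM. Prepare a roughly twofold series down to 30 µM just before use, inspect it for crystals, and keep DMSO at about 1.1% throughout, including controls. Mount a tubulin reporter strain exactly as you will mount the mutants, and select the lowest dose that clears bundles before recording starts. This check matters because the guidance rests on little evidence and experience elsewhere is mixed.

Next, film nuclei and tubulin together. If migration stops, test washout recovery and rethink the screen's premise. If it continues without bundles, proceed, defining hits by a reduced fraction of migrating nuclei over whole recordings.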